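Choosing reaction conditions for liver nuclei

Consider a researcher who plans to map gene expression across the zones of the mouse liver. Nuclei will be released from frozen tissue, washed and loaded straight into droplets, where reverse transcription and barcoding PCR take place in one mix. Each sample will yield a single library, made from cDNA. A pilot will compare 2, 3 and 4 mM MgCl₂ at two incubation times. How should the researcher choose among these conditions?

The choice can rest on RNA performance alone. Divide one nuclear preparation among the conditions, run each in duplicate, and downsample the libraries to equal reads per nucleus. Then compare unique molecular identifiers (UMIs) and genes detected per nucleus.

More care would be needed if the nuclei were tagmented beforehand to provide an ATAC library as well. In such joint assays, higher magnesium and longer reverse transcription improve RNA recovery while reducing the fraction of ATAC reads in peaks. A pilot scored only on transcripts would hide that loss. Joint reactions therefore pair 4 mM MgCl₂ with decoy DNA and an oligonucleotide that blocks the Tn5 adapter.

These liver nuclei, however, pass directly from washing to encapsulation. They carry no transposase or transposase adapters, and there is no accessibility library to protect. The additives would serve no purpose, and holding magnesium down for the sake of chromatin could only forfeit transcripts. Adopt the condition with the best reproducible RNA yield, taking the shorter incubation if the two times perform alike.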